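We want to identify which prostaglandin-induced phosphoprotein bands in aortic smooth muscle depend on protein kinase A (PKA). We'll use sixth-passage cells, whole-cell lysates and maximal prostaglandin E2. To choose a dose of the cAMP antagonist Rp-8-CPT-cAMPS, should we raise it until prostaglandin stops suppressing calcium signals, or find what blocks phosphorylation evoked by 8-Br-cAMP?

Your first option calibrates one measurement against another that is running flat out. A process with capacity to spare keeps going long after inhibition has begun. Yeast carry so much of the transport protein Pex7, for example, that a real fault in peroxisomal import stays hidden until the carrier is depleted.

Calcium suppression probably has such a cushion because it uses a small, saturated pool of PKA. You would keep adding antagonist, or give up on it, at doses already weakening your bands.

Take the second option, since phosphorylation can fall while that function remains intact. Adjust 8-Br-cAMP to give bands about as strong as prostaglandin's, and start with 1 mM antagonist. Expect it to abolish the analog's effect but only partly reduce the receptor's, so count bands whose increase over basal reproducibly shrinks as candidates. Confirm them with the inhibitor peptide PKI against an inactive control, checking delivery by blot.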